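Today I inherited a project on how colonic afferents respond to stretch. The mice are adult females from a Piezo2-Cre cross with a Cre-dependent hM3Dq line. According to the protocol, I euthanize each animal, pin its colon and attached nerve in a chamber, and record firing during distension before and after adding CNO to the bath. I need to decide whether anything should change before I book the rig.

This genotype would worry me if living females received CNO. They develop dyspnea or die, and because neither lower doses nor intrathecal delivery has given a usable window, I would need expression confined to colonic afferents. Here, though, the drug only meets isolated tissue after euthanasia, so there is no breathing to compromise. I can keep these mice and the protocol. I will record baseline distensions, apply vehicle and then CNO, and repeat the same pressures, using Cre-negative tissue to check for nonspecific effects. I will book the rig.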